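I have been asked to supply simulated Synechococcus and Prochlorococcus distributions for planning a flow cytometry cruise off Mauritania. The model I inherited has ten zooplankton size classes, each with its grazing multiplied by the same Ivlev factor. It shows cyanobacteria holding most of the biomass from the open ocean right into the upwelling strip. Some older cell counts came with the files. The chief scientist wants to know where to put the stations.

Maps like these can arise when all grazers relax at the same prey concentration. Tiny cells, strong nutrient competitors anyway, probably get too much protection, leaving diatoms last. I shouldn't place stations on that basis.

I'll give each grazer a feeding threshold of 0.012·V^0.27 mmol C/m³, with V its volume in µm³. Only preference-weighted total prey above that threshold will enter its feeding curve, Ivlev factor included. That could hand the coast to diatoms. The scaling is provisional, so I'll check the inshore shift against the older counts.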